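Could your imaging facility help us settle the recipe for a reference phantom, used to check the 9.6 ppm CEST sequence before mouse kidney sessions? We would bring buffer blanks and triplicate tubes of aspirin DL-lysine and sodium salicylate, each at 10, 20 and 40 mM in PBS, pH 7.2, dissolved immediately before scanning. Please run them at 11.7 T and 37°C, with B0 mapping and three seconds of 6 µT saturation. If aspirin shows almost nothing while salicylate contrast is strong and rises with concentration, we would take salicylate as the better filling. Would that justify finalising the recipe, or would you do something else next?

At 9.6 ppm, the scan registers a loss of water signal caused by saturated protons exchanging into water. In salicylate, the source is the phenolic proton, shifted far downfield by its hydrogen bond to the neighbouring carboxylate. In aspirin that position is acetylated, so a fresh solution should show almost nothing. Lysine's exchangeable protons lie much closer to water and would not supply the missing peak.

Would that result undersell aspirin? It hydrolyses to salicylate, so an aged tube, or a mouse given aspirin, could develop contrast that your fresh tubes miss. This would matter if you were choosing an agent to inject. You are choosing a reference whose signal should change only when the scanner or sequence changes, and a filling that gains contrast as it decomposes is poorly suited to that. A hydrolysis time course could not reverse the choice, since at best it would end with the salicylate you can weigh out directly.

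Could the salicylate contrast be something other than exchange? Field offsets can create false asymmetry, but the B0 map addresses those. At 11.7 T, the offset is about 4.8 kHz from water, against a saturation amplitude of about 255 Hz, so direct saturation should be modest, and the blanks will show it. PBS has no semisolid pool to produce magnetisation transfer. A strong signal rising with concentration across triplicates would leave little room for another explanation.

Does the phantom need to resemble kidney more closely? It would if you meant to convert tissue contrast into concentration. To confirm that the sequence works, it needs a dependable signal at the right offset, and you will have shown one at a defined pH and temperature. Salicylate also has no ester to hydrolyse, so it lacks aspirin's built-in drift. Its exchange rate does depend on temperature, however, so routine readings are comparable only at the same 37°C.

If the tubes behave as you describe, finalise sodium salicylate in PBS at pH 7.2, with no further comparison needed.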